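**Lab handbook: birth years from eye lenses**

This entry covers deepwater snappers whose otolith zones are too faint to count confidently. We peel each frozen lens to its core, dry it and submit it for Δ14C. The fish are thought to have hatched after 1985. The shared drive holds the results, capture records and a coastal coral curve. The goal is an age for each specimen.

The usual shortcut is to read each value off the coral curve. However, even a tightly fitting coral beside a river can run higher than local fish, which makes matched birth years too recent and fish too young.

1. Assemble 25 to 30 regional shallow-water otolith samples from several sites across three decades. Use whole age-0 otoliths and archived adult edges, because capture records fix their dates.
2. Regress Δ14C on formation midpoint with 95% prediction intervals, so that natural scatter is represented.
3. Compare the coral's slope and level over shared years, because location cannot reveal the offset's sign. Its age error is approximately −(coral − otolith Δ14C)/|slope|, so a 5‰ excess removes about two years.
4. Check that lenses from known-age juveniles of your species fall within the intervals. Lens carbon comes from surface-derived food, so agreement with otoliths needs its own test.
5. Date adult lens cores from the otolith line only if that check passes and the nursery is known. Otherwise report the result as inconclusive, since depleted carbon mimics a later birth.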